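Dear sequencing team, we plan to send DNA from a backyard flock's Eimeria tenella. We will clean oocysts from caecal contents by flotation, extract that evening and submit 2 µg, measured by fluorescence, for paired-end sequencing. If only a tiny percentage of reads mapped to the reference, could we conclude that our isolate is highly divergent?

Thank you for asking. That inference takes a signal with several possible sources and assigns it all to one, which inflates that source's apparent contribution. Assays of the enzyme Sirt4 can go wrong like this: all cofactor breakdown is scored as product, although some produces none.

Your dye and our sequencer both respond to chicken and bacterial DNA. Unmapped reads may never have come from Eimeria, so you could be announcing a new lineage from an ordinary isolate. We would need to classify them first.

Even ordinary E. tenella can give almost no parasite reads when freshly harvested. Please keep your cleaned oocysts in 2% potassium dichromate, agitated at about 21°C, for five weeks before washing and extracting. Although the evidence is narrow, nuclear coverage can rise about fortyfold, probably because foreign DNA deteriorates. Organelles take only around 6% of parasite DNA, so don't shorten the wait on their account, and continue well past sporulation on day three, when most of the gain still lies ahead.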